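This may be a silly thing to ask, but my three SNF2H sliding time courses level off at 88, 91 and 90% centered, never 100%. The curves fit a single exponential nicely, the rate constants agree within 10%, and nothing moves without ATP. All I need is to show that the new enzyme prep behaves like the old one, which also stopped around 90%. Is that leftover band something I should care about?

No, that leftover band is nothing to worry about. A plateau around 90% is normal for SNF2H sliding, and your old prep stopped in the same place. Endpoints of 88, 91 and 90%, clean single exponentials, rate constants within 10% and no movement without ATP add up to a well-behaved assay.

These reactions rarely reach 100% because SNF2H keeps moving nucleosomes in both directions, so the endpoint is a steady state that favors the center while leaving some off center. Most nucleosome preps also contain a few particles that slide poorly or migrate differently. Neither points to a fault in the enzyme.

To finish the comparison, I'd do the following:

1. Fit each time course with the plateau as a free parameter, since forcing it to 100% would bias the rate constant.
2. Report the mean rate constant and plateau, with standard deviations, next to the old prep's values. The rate is the more informative number, because a weaker prep can reach the same endpoint given time.
3. Check that the old numbers came from the same enzyme and ATP concentrations, temperature and nucleosome construct. If your 10% agreement already includes the old prep under those conditions, you're done. Otherwise, rates within about 1.5-fold are reasonable for separate preps, given the uncertainty in protein concentration.

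If you have no old rate to compare with, run one time course of each side by side on the same nucleosomes, ideally at subsaturating enzyme, where differences in active concentration show best. Keep a few aliquots of this batch at -80°C as the reference for the next one, and go ahead and use it.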